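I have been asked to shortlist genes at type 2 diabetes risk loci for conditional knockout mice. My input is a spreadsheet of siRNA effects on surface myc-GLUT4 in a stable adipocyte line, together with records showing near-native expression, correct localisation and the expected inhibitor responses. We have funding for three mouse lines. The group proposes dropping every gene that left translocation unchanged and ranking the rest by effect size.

Dropping genes is the risky step. Those records don't show that myc-GLUT4 detects gene depletion, so real regulators could be sitting among the negatives. I'll run about ten established regulators through reporter and parental cells, measuring native surface GLUT4 in the latter and transferrin receptor in both. After dividing by non-targeting signals, I'll regress reporter-line responses on parental ones. If only transferrin receptor gives a slope near one, I can't rank from this spreadsheet. Either way, strong genetic candidates get retested in parental cells before losing their place.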